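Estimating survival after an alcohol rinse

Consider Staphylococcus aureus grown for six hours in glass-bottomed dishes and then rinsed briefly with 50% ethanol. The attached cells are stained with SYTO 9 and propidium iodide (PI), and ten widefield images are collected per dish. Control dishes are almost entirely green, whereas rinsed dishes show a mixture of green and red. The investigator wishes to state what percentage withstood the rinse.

SYTO 9 stains the cell perimeter as well as nucleic acids, and PI does not dislodge it there. Damaged cells that have apparently shed their nucleic acids thus become green rings, which widefield optics render as ordinary live-looking dots. Unless extracellular PI staining is substantial, report survival as "at most" the green percentage and damage as "at least" the red. Because laboratories have obtained mixed results, examine your own green cells by structured illumination. Count hollow ones as damaged, divide PI-free cells with green interiors by all cells, and confirm survival by culture.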